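If you surveyed plankton from merchant ships, you'd expect the water you sampled to warm along with its region. But over decades it can show no warming, or even cooling. A plausible explanation is that the routes creep into colder water, and geography outweighs climate.

Now take the sites where DNA copying starts. We gauge their strength at one nearby point on a peak of newly made DNA. Delete some intervening sequence, and that point moves up the peak, so the site looks stronger. Both times, we've moved our viewpoint and reported that the object changed.

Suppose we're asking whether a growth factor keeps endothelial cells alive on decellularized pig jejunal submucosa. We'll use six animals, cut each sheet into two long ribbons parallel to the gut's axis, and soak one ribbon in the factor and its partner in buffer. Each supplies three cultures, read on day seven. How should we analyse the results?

Before choosing a test, notice that treated and control readings come from different locations, so subtracting them leaves location in the answer. The ribbon is our shipping route, our point on the peak.

This tissue has a smooth region running beside a wrinkled one. Expect viability around 40 points higher on smooth, even when DNA, collagen and histology agree. Put a useless factor there and it could look excellent.

The oceanographer can consult a full temperature map, but we'd have nothing to correct with, so we must change the cutting. Separate the regions and randomize factor and buffer within both. Average the replicate cultures, then take treated minus control for each pig and region. Report each region's mean difference with a confidence interval based on six animals, and pool only if they agree.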